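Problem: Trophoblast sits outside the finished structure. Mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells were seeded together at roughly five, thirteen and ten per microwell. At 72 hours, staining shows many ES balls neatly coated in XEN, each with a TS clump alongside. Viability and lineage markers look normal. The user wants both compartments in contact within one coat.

This pattern can arise when there are enough XEN cells to cover ES before TS attaches. XEN binds ES more strongly than TS does, so healthy cells can missort through numbers alone. Longer culture rarely helps, as sorting largely finishes within a day. Reseed with four or five XEN cells, keeping ES and TS unchanged. Accept partial coverage on day 1, then look for ES–TS contact and a shared coat on day 3. The threshold is uncertain and other labs' findings are mixed, so check against your old dose in parallel.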